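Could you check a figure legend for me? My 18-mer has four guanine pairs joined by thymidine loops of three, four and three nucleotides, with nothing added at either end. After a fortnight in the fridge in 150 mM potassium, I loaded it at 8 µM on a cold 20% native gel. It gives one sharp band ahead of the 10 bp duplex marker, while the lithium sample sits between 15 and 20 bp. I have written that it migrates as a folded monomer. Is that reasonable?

What matters is that your band is well ahead of the unfolded strand, and even beats the 10 bp marker. That is where a compact monomer belongs, so your legend can stand.

Gels of these short quadruplexes become hard to interpret when a band runs near or a little behind unfolded DNA. Certain loop arrangements slow a single folded strand enough to put it among multistranded species, and separate evidence is then needed to count strands. Your potassium lane has nothing in that region.

Finish the figure as you intended. Show the potassium sample, lithium reference and ladder together, and give the gel percentage and running temperature. State that the assignment applies at 8 µM DNA in 150 mM potassium, since a much more concentrated sample could associate. You need no further experiments for this claim.

Such rapid migration, together with the four-nucleotide central loop, also suggests a basket fold. Describe that only as a suggestion, because establishing the topology would take two-dimensional NMR.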